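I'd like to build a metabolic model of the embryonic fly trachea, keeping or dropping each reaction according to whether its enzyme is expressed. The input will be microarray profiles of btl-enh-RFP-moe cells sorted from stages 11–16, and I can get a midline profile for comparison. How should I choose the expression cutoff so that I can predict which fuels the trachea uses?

Most people would discount the midline genes and then apply a cutoff, but that risks giving your trachea other tissues' enzymes. This sort raises trachealess only around twofold and retains abundant transcripts from outside both trachea and midline. A cutoff cannot tell you which tissue supplied a transcript, so settle the input first.

1. Do a few small replicate sorts, gated against cells without the reporter.
2. Compare sorted and unsorted material by qPCR for specific tracheal, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers, all clearly measurable in the unsorted cells.
3. Look for a large tracheal gain, with everything else but midline almost gone.
4. If you don't see that, try a label more selective for trachea, with a stricter gate and clump exclusion. The benefit is unproven, so repeat the qPCR on the revised sort.

Once a sort meets that standard, profile it and control for midline signal. Choose your cutoff from those arrays' background, and keep the fuel predictions that hold across nearby cutoffs.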